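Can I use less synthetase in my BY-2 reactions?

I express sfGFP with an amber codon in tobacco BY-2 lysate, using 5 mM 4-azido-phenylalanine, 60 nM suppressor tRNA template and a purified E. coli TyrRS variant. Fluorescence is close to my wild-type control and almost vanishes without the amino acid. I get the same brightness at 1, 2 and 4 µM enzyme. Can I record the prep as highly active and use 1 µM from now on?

Run a reaction with zero synthetase, keeping the azide, tRNA template and everything else unchanged. Your prep earns credit only if adding it reproducibly beats that reaction.

BY-2 lysate can suppress amber with this analogue and tRNA alone, probably because plant synthetases do the charging. That route also stops when you withhold the amino acid, so everything you describe, including the flat titration, could happen with dead enzyme.

Subtract a template-free blank from each reading, then calculate (C − H)/R, where C is complete, H has no synthetase and R is wild type. This gives the yield gained by adding enzyme. It does not give the fraction your enzyme charged, since both routes share tRNA and ribosomes.

If C and H are both near wild type, lower the azide or tRNA template and repeat the titration, including zero. You can also try O-propargyl-tyrosine with its own omission controls, if your variant accepts it.

The host explanation rests on limited fluorescence evidence, so measure H in your own lysate before choosing a dose.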